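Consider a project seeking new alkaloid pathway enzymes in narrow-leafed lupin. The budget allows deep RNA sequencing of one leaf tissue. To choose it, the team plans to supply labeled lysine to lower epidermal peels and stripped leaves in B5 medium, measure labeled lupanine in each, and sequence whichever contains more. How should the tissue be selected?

The candidate gene list depends on identifying the source correctly, and this assay could point to the wrong tissue. Peels of a high-alkaloid cultivar keep almost none of their alkaloids after six hours in B5 feeding medium. Why they do so, and whether other media behave alike, is unsettled.

The team should feed whole leaves through the petiole, then peel and promptly freeze fractions across a 24-hour course. Since rapid import can mimic synthesis, it should add qPCR of known pathway genes and mass spectrometry imaging, and sequence the tissue these measurements jointly support.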